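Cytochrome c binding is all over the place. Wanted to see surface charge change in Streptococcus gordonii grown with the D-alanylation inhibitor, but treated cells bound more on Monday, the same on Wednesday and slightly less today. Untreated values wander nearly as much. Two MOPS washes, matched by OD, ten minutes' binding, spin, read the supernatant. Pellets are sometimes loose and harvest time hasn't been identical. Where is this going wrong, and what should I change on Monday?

Your best suspects are harvest time and those loose pellets. Surface charge changes with growth phase, while stray cells scatter light and make binding look lower. With untreated values wandering that much, you can't judge the inhibitor yet.

On Monday, harvest both cultures at the same mid-exponential OD, around 0.5, even if they reach it at different times, and include a solvent control. Wash in one batch of 20 mM MOPS at pH 7, vortex well to break up chains, and match ODs after washing. Check chain length under the microscope, since the inhibitor may change it and skew the OD.

Use fresh cytochrome c at 0.5 mg/ml, and try a few cell densities first to find one where untreated cells remove about 30%. After binding, spin at 13,000 g or more for five minutes, take the upper half and spin that again. Read at 530 nm against a no-cell cytochrome tube, and also at 700 nm, where raised absorbance reveals carryover.

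Run triplicate tubes and express treated binding relative to the same day's control, over three days. Scatter within a day implicates handling, while drift between days implicates the cultures. Less D-alanylation should increase binding, and a dltA mutant would show the maximum to expect. If tight replicates show no difference, check the inhibitor dose, then try zeta potential.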